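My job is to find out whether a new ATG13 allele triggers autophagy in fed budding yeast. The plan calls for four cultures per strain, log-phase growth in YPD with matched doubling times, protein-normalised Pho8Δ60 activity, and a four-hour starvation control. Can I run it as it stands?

I'd be inferring traffic from a snapshot, and a pool that turns over quickly can look small however much passes through. Some macrophages show less surface fat transporter yet import more fat, possibly because the transporter cycles through the cell's interior.

My pool is activated Pho8Δ60, which division probably dilutes enough to make a real inducer resemble wild type. Matched growth won't help, since the gap shrinks while background stays, and starved controls hardly divide. I could discard a good allele.

So before calling it inactive, I'll split each culture at OD600 0.3 and arrest one portion with 200 mM hydroxyurea, which spares TORC1. I'll harvest at four and eight hours, looking for rising mutant activity. If wild type rises too, drug stress has confounded the test.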